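An analyst measuring the metabolite NAD+ would naturally assume that a frozen extract is safe, or at worst loses a little. Yet water extracts of dried blood can gain NAD+ in the freezer, probably because enzymes remain active, and too variably for any single correction. Cold storage need not stop a sample from changing, and arithmetic may not recover its starting value.

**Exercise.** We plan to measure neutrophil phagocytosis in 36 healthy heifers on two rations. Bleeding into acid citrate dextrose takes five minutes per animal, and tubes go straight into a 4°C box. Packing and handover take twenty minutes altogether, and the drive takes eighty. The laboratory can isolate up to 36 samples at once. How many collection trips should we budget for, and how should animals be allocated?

**Solution.** One large batch makes the earliest samples wait for the last, and active samples change as they wait. The cold box corresponds to the analyst's freezer, and ageing neutrophils to the drifting extract. With a single trip, the first tube would be four hours and forty minutes old. Viability would be slipping, and if one ration were bled first, storage could masquerade as nutrition. Phagocytosis can rise at first, so a simple correction is again unsafe.

Cattle neutrophils do not survive a working day intact in refrigerated blood, whether in this anticoagulant or EDTA. The supported limit is three hours from the first bleed to the start of isolation. From those 180 minutes, subtract 100 for handling and travel and 20 as a margin. That leaves 60 minutes, enough for twelve heifers. Budget three trips on separate mornings, at the same time relative to feeding. Take six animals per ration each time, alternate them through the chute, and record every tube's delay.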